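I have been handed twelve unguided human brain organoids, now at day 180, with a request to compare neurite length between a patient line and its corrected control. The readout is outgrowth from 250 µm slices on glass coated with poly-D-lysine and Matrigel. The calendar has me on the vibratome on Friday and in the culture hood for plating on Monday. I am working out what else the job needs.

That weekend gap has to go. Three days afloat could cost me attachment, and then I would have no neurites to measure. I will move the vibratome booking to Monday, rest the slices for just 1–3 hours, and put them straight onto glass.

Organoids this old probably have necrotic cores, but I can live with those. The middle usually falls away, and the surviving ring can still stick and grow. The longest safe delay is unknown, so I would test any gap against same-day slices from this batch before adopting it.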